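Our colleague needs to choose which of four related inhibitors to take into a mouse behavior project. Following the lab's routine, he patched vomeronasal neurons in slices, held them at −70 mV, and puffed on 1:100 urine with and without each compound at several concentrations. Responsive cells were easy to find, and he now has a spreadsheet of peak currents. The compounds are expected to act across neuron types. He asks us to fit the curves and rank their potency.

Each spreadsheet entry is a urine current, typically 2–4 pA, plus recording noise. Partial block shifts it by about as much as that noise, so the fitted ranking could be chance. Before choosing, he should record again using 10 nM 17β-estradiol 3,17-disulfate (E1050), screening the apical layer for its uncommon responders. Expect around 500 pA, where 20% block is 100 pA. That expectation rests on little evidence, so he should verify it first. He can then calculate 1 − I(drug)/I(control) per cell, fit against concentration, and rank apparent IC50 values.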